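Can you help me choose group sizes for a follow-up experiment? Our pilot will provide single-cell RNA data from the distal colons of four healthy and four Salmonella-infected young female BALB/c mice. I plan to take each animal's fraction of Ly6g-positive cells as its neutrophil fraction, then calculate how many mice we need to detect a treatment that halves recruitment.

These data come from dissociated tissue, so epithelial cells are sequenced alongside immune cells. In your mice, distal colonocytes transcribe abundant Ly6g in both health and infection. Your proposed fraction would overcount neutrophils and feed the wrong mean and variance into the power calculation.

Annotate the clusters first, assigning neutrophils by Csf3r and Cxcr2 and epithelium by Epcam, Krt8 and Krt18. Calculate each mouse's neutrophil fraction from those labels. Then size the follow-up using the between-mouse variance of those fractions, with half the infected-minus-healthy difference as the target effect.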